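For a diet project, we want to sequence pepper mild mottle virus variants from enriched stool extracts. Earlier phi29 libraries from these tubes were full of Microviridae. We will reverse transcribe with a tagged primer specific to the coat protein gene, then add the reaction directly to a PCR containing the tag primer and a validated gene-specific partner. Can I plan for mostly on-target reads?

Plan an ordinary amplicon run with mostly on-target reads. Microviridae become a concern when the tagged primer is random, since it can prime on their single-stranded DNA and probably adds the second tag after carrying over into PCR. They can then be as dominant as with phi29, even without separate second-strand synthesis. Your primers are gene-specific, so that general route into the library is missing. Experience with this background varies among laboratories, so make the usual check for one band of the expected size before pooling.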